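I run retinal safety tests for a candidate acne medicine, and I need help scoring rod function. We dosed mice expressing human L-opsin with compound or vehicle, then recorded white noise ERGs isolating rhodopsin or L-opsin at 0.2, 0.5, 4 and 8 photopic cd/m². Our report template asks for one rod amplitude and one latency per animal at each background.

These impulse responses come from cross-correlating the ERG with pigment excitation, which identifies the pigment stimulated but not the pathway responding. Around 2.5 to 10 cd/m², rhodopsin stimulation can yield an upside-down, nearly full-sized cone-like waveform, which automatic scoring mislabels as rod function.

Before scoring, superimpose each trace on that animal's dimmest rod response and its negated, same-background L-opsin response. Enter only rod-shaped traces in the template. List inverted ones separately, never as zeros, which would suggest toxicity. Evidence between laboratories is inconsistent, so verify the effect in your vehicle group.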